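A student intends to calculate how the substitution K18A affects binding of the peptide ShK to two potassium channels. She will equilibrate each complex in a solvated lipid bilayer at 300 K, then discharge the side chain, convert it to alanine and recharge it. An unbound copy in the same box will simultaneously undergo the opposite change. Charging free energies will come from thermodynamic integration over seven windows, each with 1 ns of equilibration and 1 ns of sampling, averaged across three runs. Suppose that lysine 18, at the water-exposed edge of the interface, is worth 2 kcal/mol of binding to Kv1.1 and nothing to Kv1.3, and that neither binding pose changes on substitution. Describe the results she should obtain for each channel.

I'll start with the sizes. Discharging a lysine in water costs tens of kcal/mol, and she wants a difference of only 2, so cancellation matters. The unbound copy supplies it by undergoing the reverse change. Provided she pairs discharge of the bound lysine with charging of the free one, the box's net charge also stays constant, removing the main periodic artefact. The copy needs to stay a few nanometres from the channel and membrane, which is easily arranged when the screening length at physiological salt is roughly 1 nm.

My main concern is whether the surroundings keep up, since any lag would bias the result according to the direction of change. Water reorients in picoseconds, while exposed side chains and salt bridges rearrange over roughly tens of picoseconds to a nanosecond or so. Against that, she has 1 ns of equilibration and 1 ns of sampling per window, totalling 21 ns of sampling per charging step over three runs. To hide the difference between channels, lag would have to contribute nearly 2 kcal/mol. That could happen with a buried charge needing water entry or a shift in pose, but this lysine is exposed and the poses stay put. A slowly exchanging salt bridge on Kv1.1 might leave a few tenths, which a reverse run would reveal.

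Are seven windows enough? Solvent responds almost linearly to charge, so the integrand should be smooth. The uncharged conversion to alanine should largely cancel between two well-hydrated sites.

I'd expect her to recover about +2 kcal/mol for Kv1.1, taken as mutant minus wild-type binding free energy and arising mostly from the charging terms, and about zero for Kv1.3, each uncertain by roughly 0.5 to 1 kcal/mol. With RT at 0.6 kcal/mol, that means roughly thirtyfold weaker binding to Kv1.1, unchanged binding to Kv1.3 and a corresponding gain in Kv1.3 selectivity.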